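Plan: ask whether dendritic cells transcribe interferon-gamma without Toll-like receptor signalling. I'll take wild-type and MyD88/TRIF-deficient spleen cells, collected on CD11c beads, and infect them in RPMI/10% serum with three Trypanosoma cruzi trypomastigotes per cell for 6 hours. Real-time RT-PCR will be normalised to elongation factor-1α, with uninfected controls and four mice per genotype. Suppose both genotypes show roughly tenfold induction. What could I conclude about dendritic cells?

I could conclude that something in the CD11c-enriched fraction induces interferon-gamma mRNA without MyD88 or TRIF, but not that dendritic cells do.

The question is whether other cells on the beads could supply the whole signal, and here they could. Some splenic natural killer cells express CD11c, and bead preparations commonly contain several percent NK and T cells. Activated NK cells make so much interferon-gamma transcript that, roughly, 2% of the cells rising 500-fold from a shared baseline would give the entire tenfold increase. Six hours is enough for them to respond, and routes such as activating receptors and type I interferon need neither adaptor.

Having the same contaminants in both genotypes doesn't help, because the claim concerns which cell is responding. Elongation factor-1α normalisation and four mice per group cannot identify the source either.

I should sort CD11c-high, MHC II-high cells lacking NK1.1, CD49b and CD3, and infect them alongside the removed NK fraction. Induction that persists in the purified cells, ideally confirmed by single-cell RNA staining, would support dendritic cell transcription.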